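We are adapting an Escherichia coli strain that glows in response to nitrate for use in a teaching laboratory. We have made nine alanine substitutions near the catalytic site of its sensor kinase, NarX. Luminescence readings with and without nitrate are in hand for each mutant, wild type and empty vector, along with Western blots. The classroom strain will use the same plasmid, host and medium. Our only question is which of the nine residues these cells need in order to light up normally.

Scope of inference. A normal reporter signal can mislead when it is used to claim that a residue contributes nothing to kinase activity. A weakened kinase may still phosphorylate enough regulator to drive the full response, so that claim calls for an autophosphorylation assay on purified protein. Our question concerns the cellular response itself, under the conditions in which the strain will be used. Luminescence measures that directly, and we will score it in the usual way without purifying anything.

Analysis. We will divide luminescence by culture density and subtract the empty-vector value. Each mutant's signal with nitrate will be expressed as a fraction of the wild-type signal, with a confidence interval from independent cultures. Readings without nitrate will show whether the light still depends on the stimulus.

Calls. If a mutant responds normally, its residue will be listed as dispensable for the response in this strain and medium. If it responds poorly with receptor present, the residue will be listed as required. Mutants with little receptor on the blot will be reported separately as abundance defects.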